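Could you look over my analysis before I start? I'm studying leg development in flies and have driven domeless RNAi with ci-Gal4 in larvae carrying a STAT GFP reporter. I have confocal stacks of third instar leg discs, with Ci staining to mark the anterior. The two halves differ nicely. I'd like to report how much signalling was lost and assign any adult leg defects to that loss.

First find out whether the posterior has changed too. In the wing disc, JAK/STAT limits expression of its secreted ligand, Unpaired. Cells depleted of Domeless make more, and their neighbours respond strongly enough to switch fate. That may not hold in legs, so test it.

1. Raise ci-Gal4 reporter larvae with a neutral hairpin alongside your knockdowns. Match their ages and imaging settings.
2. Subtract background, then divide knockdown anterior by control anterior and knockdown posterior by control posterior. This matters most, because a ratio within one disc cannot distinguish a fall on one side from a rise on the other.
3. Probe for upd transcripts. More anterior upd, together with a posterior ratio above one, points to escaping ligand.
4. Repeat with dominant-negative Domeless, which lacks the intracellular domain and holds on to Unpaired.

Posterior defects seen only with RNAi may reflect too much signalling. Since the truncated receptor can be a milder inhibitor, compare anterior reporter levels under both treatments before drawing that conclusion.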